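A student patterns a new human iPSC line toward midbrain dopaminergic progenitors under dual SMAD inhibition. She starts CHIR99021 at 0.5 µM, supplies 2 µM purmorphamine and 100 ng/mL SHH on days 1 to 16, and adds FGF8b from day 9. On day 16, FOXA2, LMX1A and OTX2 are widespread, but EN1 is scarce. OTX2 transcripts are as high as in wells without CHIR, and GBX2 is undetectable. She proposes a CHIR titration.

1. When can Hedgehog timing explain scarce EN1?

It can when purmorphamine stops after about a week. FOXA2 is already widespread then, yet continued agonist can still markedly increase EN1-positive cells.

2. Does that apply here?

No. Her cells received purmorphamine through the end of patterning, so early withdrawal is excluded.

3. Should she proceed as proposed?

Yes. Undiminished OTX2 suggests too little WNT activity. She should titrate around 0.8 µM CHIR, seeking a modest OTX2 transcript dip without GBX2 induction, and then recount EN1/LMX1A double-positive cells among all nuclei.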